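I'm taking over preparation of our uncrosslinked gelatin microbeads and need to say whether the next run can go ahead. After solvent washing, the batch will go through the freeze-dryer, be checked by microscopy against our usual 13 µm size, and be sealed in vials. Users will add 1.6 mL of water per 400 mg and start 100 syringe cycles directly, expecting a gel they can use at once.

Oversized beads would be most people's first explanation for a weak gel, but the microscopy will catch those.

What we never check is how fast the product rewets, although its whole use depends on that. Removing liquid can change a powder's readiness to accept it again. When users work to a fixed, short routine, any delay reaches them as poor performance.

Our freeze-dryer pulls a vacuum, and high vacuum at room temperature slows these beads' hydration and gelation, probably leaving them unable to bond during the early strokes. Freeze-drying is a different process, and with the molecular cause unknown, I can't assume that it does the same. If it does, users will get soft gels and blame the beads.

I'll split a pilot batch first. Half will be freeze-dried, and half air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. A 20 µL droplet should disappear into the air-dried half in about a second. If the other wets more slowly or gels weakly, I'll compare immediate mixing with a 60-minute soak, in triplicate, at matched cycles and air content. Should soaking restore stiffness, freeze-dried vials will be labelled for an hour in water, and beads for immediate use will be air-dried.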